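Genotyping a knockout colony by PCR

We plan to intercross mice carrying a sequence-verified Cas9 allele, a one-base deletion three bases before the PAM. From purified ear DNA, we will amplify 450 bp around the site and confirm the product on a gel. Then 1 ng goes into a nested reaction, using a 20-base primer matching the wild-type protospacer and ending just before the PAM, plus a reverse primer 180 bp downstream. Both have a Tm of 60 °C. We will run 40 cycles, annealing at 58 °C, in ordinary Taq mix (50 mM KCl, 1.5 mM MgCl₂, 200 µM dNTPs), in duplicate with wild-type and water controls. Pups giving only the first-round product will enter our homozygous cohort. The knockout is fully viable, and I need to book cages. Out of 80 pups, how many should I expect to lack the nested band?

About 20 of your 80 pups should be homozygous, given full viability, but they will lack the nested band only if the wild-type primer fails almost completely on the deleted allele. That is a lot to ask of this reaction.

The first 17 bases of the primer still match the mutant perfectly. Depending on the sequence, the last three will either form one or more mismatches or pair up again by looping out a single base. If the deletion lies in a run of identical bases, there may be hardly any mismatch at all. Taq lacks proofreading, which helps, but it still extends imperfect ends at a reduced rate, and annealing two degrees below the Tm in ordinary buffer is unlikely to keep the primer off, though results differ between labs on how readily small-indel alleles amplify in ordinary mix.

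Allele-specific PCR normally turns that reduced rate into a missing band by starting from a few thousand genomic copies and stopping before the wrong allele catches up. Your 1 ng of a 450 bp product is about two billion copies. A matched template would give a visible band in roughly six to ten cycles, and you are running 40. Even if only one mutant template in a million were extended per cycle, you would make about two thousand products in the first cycle. Those carry the primer's own sequence, so their copies match perfectly and would become visible in another 25 to 30 cycles.

Your controls would not reveal this. The wild type should be positive, the water should be negative, and the duplicates should agree. Confirming the first-round product rules out failed DNA preparations, but says nothing about discrimination between alleles.

I would therefore expect close to zero of the 80 to lack the band, with the homozygotes scored as carrying a wild-type allele. I am quite confident of that even without seeing the sequence, and an occasional blank lane could just as easily be a failed reaction.

Drop the nested step and Sanger sequence the 450 bp product you already have. Homozygotes will give a clean trace missing one base, and heterozygotes will give double peaks from the deletion onward. Book cages for about 20 homozygotes, allowing for roughly 13 to 28 by chance.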